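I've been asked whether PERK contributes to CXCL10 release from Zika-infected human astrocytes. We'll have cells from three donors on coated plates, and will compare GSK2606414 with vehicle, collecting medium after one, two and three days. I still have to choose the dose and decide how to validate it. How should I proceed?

I'll be inhibiting one branch of a network and naming that branch as the cause of whatever changes. Related branches often share machinery or regulate each other, so the difference may belong to several. In sea urchin embryos, slightly too much of the BMP inhibitor Smad6 also suppresses responses to a second signal, Nodal, probably through related machinery. The resulting defect exceeds that of losing BMP.

My likeliest second branch is IRE1α. If it encourages CXCL10 release, dampening it would exaggerate PERK's role. If it restrains release, I could miss that role.

In infected A549 cells, this drug partly suppresses IRE1α phosphorylation at 48 and 72 hours, yet not at 24, and titration doesn't uncouple that from PERK inhibition. The cause is unknown, so for astrocytes I can only suspect it.

I'll blot PERK with phosphorylated and total IRE1α on every collection day. ATF4 and spliced XBP1 won't do, because they can vanish while the sensors remain phosphorylated. If IRE1α changes, I'll titrate on that day, reading both sensors. Failing a selective dose, I'll test the attribution by depleting PERK.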